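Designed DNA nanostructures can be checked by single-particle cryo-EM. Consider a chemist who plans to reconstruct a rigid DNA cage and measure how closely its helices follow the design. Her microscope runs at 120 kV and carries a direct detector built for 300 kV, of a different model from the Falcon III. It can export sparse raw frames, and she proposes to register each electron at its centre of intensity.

The way an electron is registered can limit the detail in such a map. On the Falcon III at 120–200 kV, centroids lose high-resolution information for events of five or more pixels. Distributing those counts evenly over their footprints improves maps of virus particles and, at 120 kV, of apo-ferritin. For a different detector, this is a reason to check both the benefit and the size cutoff.

The check needs only one dataset. Its gain-corrected frames are thresholded, and connected pixels are grouped into events. These are counted twice, once at centroids and once with 1/N assigned to each of an event's N pixels. With particles and alignments held fixed, half-map Fourier shell correlation curves are compared by event size, using equal numbers of events so that abundance does not masquerade as quality.

The cutoff belongs at the size where the centroid curves fall sharply. Events from that size upward are spread, while smaller ones keep their centroids. Once the chemist confirms that the full map improves, even slightly, she should adopt that rule and reprocess from motion correction.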